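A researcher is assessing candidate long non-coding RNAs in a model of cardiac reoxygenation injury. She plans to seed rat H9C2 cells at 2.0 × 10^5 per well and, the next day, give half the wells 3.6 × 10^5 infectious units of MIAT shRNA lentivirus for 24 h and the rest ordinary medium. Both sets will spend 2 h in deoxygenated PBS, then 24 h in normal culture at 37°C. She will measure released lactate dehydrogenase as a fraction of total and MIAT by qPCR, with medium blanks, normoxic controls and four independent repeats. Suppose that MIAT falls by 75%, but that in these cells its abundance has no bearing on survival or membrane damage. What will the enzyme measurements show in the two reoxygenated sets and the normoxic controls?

Lactate dehydrogenase escapes when plasma membranes are damaged. Two hours without oxygen, glucose or serum, followed by reoxygenation, should injure some cells in both sets, and lowering MIAT will not alter that injury.

Only one set receives lentivirus, so could transduction itself change the release? The dose is 1.8 infectious units per seeded cell, and somewhat less after overnight growth. That is a light exposure, giving roughly one or two vector copies per cell, and it is unlikely to cause appreciable toxicity or protection. Expressing release as a fraction of total enzyme also corrects for modest differences in cell number. A non-targeting shRNA would be needed to attribute any difference to MIAT, but its absence gives no reason to expect a difference here.

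The normoxic controls should therefore show low baseline release, while both reoxygenated sets show higher release at about the same level as each other, despite the 75% knockdown.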